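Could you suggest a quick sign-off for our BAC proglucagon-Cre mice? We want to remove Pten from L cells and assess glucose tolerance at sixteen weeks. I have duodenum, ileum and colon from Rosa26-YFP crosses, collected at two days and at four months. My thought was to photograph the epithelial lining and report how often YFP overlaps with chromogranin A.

That quick figure would credit the line with too much specificity, overlooking recombined, hormone-negative mesenchyme within the villi. Take the four-month tissue, since two-day pups are too young to show it reliably. Co-stain YFP with GLP-1, vimentin and α-smooth muscle actin, as chromogranin A cannot tell you what these cells are. Treat the lamina propria as a primary compartment, recording slender YFP cells that lack GLP-1 and carry either mesenchymal marker. Losing Lkb1 there apparently causes polyps. Pten may differ, so test isolated stroma for deletion before assigning any phenotype to L cells.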